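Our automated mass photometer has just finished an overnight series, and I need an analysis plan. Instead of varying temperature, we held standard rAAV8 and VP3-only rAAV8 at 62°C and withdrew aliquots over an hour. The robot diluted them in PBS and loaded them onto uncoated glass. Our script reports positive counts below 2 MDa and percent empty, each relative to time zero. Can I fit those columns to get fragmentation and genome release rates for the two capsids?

Recover the negative-mass events before fitting anything. For every aliquot, plot the signed histogram and use mirrored capsid windows to obtain U = unbinding/(binding + unbinding). Then plot U against time beside the counts in the 0 to 2 MDa and −2 to 0 MDa ranges. If all three move together, your curve probably describes adhesion.

Automation does not remove the background that seems to come from fleeting capsid contacts. Above roughly 60°C, expect standard capsids to go from frequent unbinding to almost none, taking that background with them. VP3-only capsids keep leaving the glass and so look more fragmented. Subtracting time zero fails because adhesion changes, and buffer wells have no capsids to mimic it. Negative counts are not a quantitative correction either.

Leave the broad signal unassigned until sedimentation velocity shows whether smaller species exist. Run aliquots with and without nuclease to identify free or tethered DNA. For a release rate, repeat with verified empty-free vector or an internal standard, because faster loss of full capsids also drives percent empty upward.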